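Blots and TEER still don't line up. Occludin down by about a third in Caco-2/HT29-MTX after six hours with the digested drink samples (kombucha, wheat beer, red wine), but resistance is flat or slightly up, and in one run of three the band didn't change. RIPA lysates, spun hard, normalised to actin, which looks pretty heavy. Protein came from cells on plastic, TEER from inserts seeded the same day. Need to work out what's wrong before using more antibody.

My best bet is that the occludin drop isn't reliable yet. A third, in two runs of three, is within blot variability, and I'm comparing different cultures. In order, I'd suspect the following:

- Heavy actin is probably saturated and can't correct for loading. I'll requantify shorter exposures or use total protein, then load about 5 to 15 µg next time.
- Cells on plastic differentiate differently and may get a different dose per area. I'll lyse the same inserts I measure.
- RIPA and a hard spin can leave junctional occludin in the pellet. Hot 1 to 2% SDS buffer with inhibitors and sonication should recover it.
- Leftover digestive proteases could cut occludin during lysis. I'll inactivate the digests, wash the cells cold and include a blank digest, especially as three different drinks gave the same drop.

The first check costs no antibody: stain the existing membranes with Ponceau, or run leftover lysates on a Coomassie gel, and renormalise. If the drop disappears, it was loading. Otherwise, I'll do one blot of whole SDS lysates from measured inserts, alongside any saved RIPA pellets.

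If the drop survives that, both results may be right, since TEER depends more on claudins than on total occludin. Then I'll use 4 kDa FITC-dextran flux to look for a leak that resistance misses. If the kombucha or beer digests still contain live yeast, I'll also repeat TEER with them sterile-filtered, since yeast can raise Caco-2 resistance for the first six hours or so and might be masking a leak in my co-culture.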